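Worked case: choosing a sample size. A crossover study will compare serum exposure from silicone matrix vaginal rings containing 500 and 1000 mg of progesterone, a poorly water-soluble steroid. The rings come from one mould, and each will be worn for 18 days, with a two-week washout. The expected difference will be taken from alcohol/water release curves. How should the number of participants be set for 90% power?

The effect size is being carried from a generous bath to a site with scarcely any liquid. Where released material leaves slowly, its concentration rises until pushing the source harder achieves little. Flow coating of graphite has a comparable limit: giving the reagents longer in the channel eventually yields less film, probably because accumulating iodine intercepts the reactive species.

Here progesterone must pass through at most about 0.75 mL of vaginal fluid. The bath is likely to exaggerate the difference between rings, leaving the study sized for an effect that hardly exists.

Beyond a threshold loading, release during wear is nearly constant, apparently because absorption cannot keep the fluid below saturation. Before fixing enrolment, compare aqueous release curves, whose overlap would warn that both rings lie above this threshold. Then run a wear pilot with both loadings and measure residual drug. For each loading, divide the fitted sink rate constants by its own factor, chosen to match mean release at removal. Feed these slowed profiles, with variation between wearers, into the pharmacokinetic model used to calculate power. If the released masses are nearly equal, lower the smaller loading and recalibrate before recruiting.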